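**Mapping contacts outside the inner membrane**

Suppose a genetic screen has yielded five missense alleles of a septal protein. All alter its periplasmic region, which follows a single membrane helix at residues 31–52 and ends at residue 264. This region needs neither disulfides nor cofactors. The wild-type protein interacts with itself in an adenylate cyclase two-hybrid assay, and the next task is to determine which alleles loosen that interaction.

Test the periplasmic region in the cytoplasm. Although retaining the anchor seems more faithful to the cell, anchored fusions may report strong interaction for every allele and conceal real defects.

Clone residues 51–264 downstream of each cyclase fragment, supplying no secretion signal. Once the wild-type pair proves strongly positive against vector controls, compare pairs bearing the same allele on both sides. Diminished color with undiminished protein indicates weaker association, even when the full-length version looks normal. Experience with this design is limited, so corroborate key assignments by crosslinking the membrane-bound protein.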